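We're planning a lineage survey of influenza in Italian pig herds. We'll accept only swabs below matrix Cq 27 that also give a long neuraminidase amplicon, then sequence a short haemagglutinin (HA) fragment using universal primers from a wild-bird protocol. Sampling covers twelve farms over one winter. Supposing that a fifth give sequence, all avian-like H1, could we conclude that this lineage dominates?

Most people would blame degraded RNA for the blanks, but extracts that support a long neuraminidase product are intact enough for a short HA one.

What concerns me is that a single recognition step decides which members of a varied population get counted. Such a step favours whatever resembles the material it was developed on, and everything else vanishes from the tally. Genome analysts meet this when the introns of a duplicated gene have diverged too far to align to the reference, so that the copy seems to have no introns at all.

Your filter is a primer pair developed for birds. Such pairs can fail on most European pig swabs, even at low Cq, probably because of mismatches. The successful fifth therefore needn't be representative. You could say that avian-like H1 is present, but calling it dominant might mistake the primers' preference for prevalence. Report the rest as untyped.

To type them, skip the search for another degenerate universal pair. Make separate alignments of recent regional avian-like H1, human-like H1, pandemic H1 and H3. Design a pair for each, covering 180–230 bases across the cleavage site with well-matched 3′ ends, and pool at 0.2 µM per primer. On thin evidence, swabs this strong should reach about nine in ten typed overall. Cross-check a subset by lineage-specific RT-qPCR before calculating proportions.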